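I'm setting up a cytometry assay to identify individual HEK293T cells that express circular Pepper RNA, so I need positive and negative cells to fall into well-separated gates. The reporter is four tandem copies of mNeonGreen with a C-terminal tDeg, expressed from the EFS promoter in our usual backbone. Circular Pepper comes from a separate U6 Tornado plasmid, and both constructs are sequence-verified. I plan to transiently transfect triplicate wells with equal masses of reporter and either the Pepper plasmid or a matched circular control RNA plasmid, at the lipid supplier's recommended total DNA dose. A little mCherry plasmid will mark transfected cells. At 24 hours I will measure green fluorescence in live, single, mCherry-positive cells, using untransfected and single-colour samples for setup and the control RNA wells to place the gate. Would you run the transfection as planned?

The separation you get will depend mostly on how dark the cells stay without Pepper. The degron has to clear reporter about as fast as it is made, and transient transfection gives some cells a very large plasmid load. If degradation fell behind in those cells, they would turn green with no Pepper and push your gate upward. Whether that affects a small tail or most of the population depends on the promoter, and I could not work it out from the construct alone. It has been found in experiments with this reporter in transiently transfected HEK293T cells that EFS can be too strong, despite its moderate reputation. Cells without Pepper tend to be bright already at 24 hours, and Pepper adds only about twofold. Overloaded degradation is the likely explanation, though it is unproven. With plasmid uptake varying widely between cells, a twofold shift would probably leave your populations overlapping wherever you placed the gate.

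The weaker UbC promoter tends to leave negatives nearly dark and give roughly tenfold activation. MiniCMV is weaker still, with dark negatives but less signal. These figures have a narrow basis, so your backbone needs its own check.

I would change the promoter before running this transfection. Move the reporter to UbC, make a miniCMV version for comparison, and test each with Pepper and control RNA at 24 hours, keeping your DNA amounts and mCherry gating. Use whichever puts the control cells near autofluorescence and separates the positives most cleanly, which I expect to be UbC.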